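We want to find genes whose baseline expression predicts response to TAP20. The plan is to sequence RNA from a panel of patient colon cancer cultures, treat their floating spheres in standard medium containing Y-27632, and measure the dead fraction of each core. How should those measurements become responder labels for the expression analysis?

A core's dead fraction, F, reflects background death plus the drug's effect in that medium. Subtracting the background gives:

D = F(drug) − F(vehicle in the same medium).

Y-27632 abolishes TAP20's core killing in these spheres. With it present, D can therefore be near zero for responsive and unresponsive cultures alike, and the gene analysis inherits the wrong labels. Separating them requires growing spheres both ways to obtain D(with) and D(without). Evidence comes from few cultures and varies between labs, so measure both across your panel.

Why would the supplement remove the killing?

The cause is unsettled. It may suppress death generally, or loosen spheres so that no stressed core develops. Which medium better represents the tumour is also unknown.

Withdrawal can itself hide responses by stalling growth, so D(without) needs viable, growing vehicle spheres. If both differences are near zero, check TP53, blockade of starvation-induced ATF4 and a responsive spheroid control before recording no killing.

Carry both values into the analysis, label responses by medium, and exclude as undetermined any negative culture whose unsupplemented controls fail.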